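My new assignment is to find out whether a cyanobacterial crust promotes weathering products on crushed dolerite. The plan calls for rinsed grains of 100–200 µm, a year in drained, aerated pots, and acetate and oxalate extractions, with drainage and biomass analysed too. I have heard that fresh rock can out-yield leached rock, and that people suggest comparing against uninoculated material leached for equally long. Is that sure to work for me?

No, it is a sensible first attempt without being a guarantee. What does happen is that rinsed basalt, rhyolite, granite and schist at 250–500 µm give larger extracts before about 20 months of oxic leaching than after. Glass-rich basalt falls furthest, and subtracting the fresh value gives negative secondary material. With a different rock, finer grains and a shorter run, I should expect a fall but check for it.

Matched controls would share my pots' leaching history. Still, the crust might change how much the original rock contributes, so the comparison can give me only a relative effect on extractability.

1. I will leach a small pilot before paying for a full set of controls, extracting triplicates with reagent blanks at the start and after a few months. I will also extract at the end of the main run.
2. For a serviceable procedure, I will shake 1 g with 40 mL of 0.2 M ammonium acetate (pH 4.5) for 60 minutes, then the pellet with 40 mL of 0.2 M ammonium oxalate (pH 3.0) for 2 hours, all at room temperature. Each extract gets 20 minutes at 4700 rpm and a 0.45 µm filter.
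3. I will read a fall as showing that the baseline moves. I cannot read a rise as showing that it holds, because new products can outweigh a loss.
4. If yields fall, I will run replicated uninoculated pots for the same year and calculate crust minus control for each extract.
5. I will separately total drainage and biomass uptake, less inputs, as a lower limit on element release.
6. I will look at grain surfaces before mentioning new minerals, since both reagents dissolve some starting rock.

The pilot comes first, and my report will show initial and final yields side by side as acetate-extractable and oxalate-extractable pools.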